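A near-perfect validation score makes a dye-analysis network look ready for use. Yet if its training and test mixtures are both sums of pure-dye measurements, it can still misjudge real mixtures badly, probably by leaning on spectral details that they don't reproduce. A check cannot expose an assumption that it also makes.

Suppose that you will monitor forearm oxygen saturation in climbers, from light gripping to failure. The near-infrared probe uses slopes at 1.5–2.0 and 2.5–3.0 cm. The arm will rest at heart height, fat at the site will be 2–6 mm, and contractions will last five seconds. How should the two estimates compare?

The short pair corresponds to the training set and the long pair to the test set, and their common assumption is uniform tissue. Expect them to be close. Both include fat, however, which desaturates less than muscle, so both may understate the fall. This is probable in the thigh and only a suspicion in the forearm.

Closeness does not establish that dilution is small, even in lean climbers, since slopes cancel thin pigment but not millimetres of fat. Dye analysts can test a known real mixture. Lacking a muscle-only reference, we check indirectly:

1. Measure adipose thickness at every participant's probe site.
2. Fit each pair's fall against thickness. A negative slope supports dilution, but a flat one over a narrow range settles nothing.
3. Compare total hemoglobin. An excess at the long pair suggests layering.
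4. If falls depend on thickness, account for it when comparing climbers.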